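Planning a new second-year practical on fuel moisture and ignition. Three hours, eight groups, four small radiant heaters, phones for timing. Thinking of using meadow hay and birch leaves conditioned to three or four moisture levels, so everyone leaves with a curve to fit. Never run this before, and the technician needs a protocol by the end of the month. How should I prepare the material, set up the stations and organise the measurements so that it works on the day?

Pilot the driest and wettest material first, because thin fuels laid directly on a hot heater can ignite almost instantly, leaving no curve. Start with a mesh holder about 1 cm above the surface. Raise it until dry samples take about 10 seconds, or as near as you can get while wet ones still light, then fix that height.

Dry everything at 60 °C, add water to give roughly 5, 20, 40 and 60% of dry mass, and refrigerate in sealed bags for three days. Pack portions of 1 g dry mass individually, with 30% spare, and oven-dry extras to check moisture.

Put two groups on each preheated heater, one per fuel, alternating burning and recording. Provide identical mesh holders, a fixed pilot flame, extraction, goggles, tongs and a fire blanket, and check the smoke detectors.

Four levels with three replicates in random order take about 90 minutes. Film each test, record non-ignitions at 120 seconds, and leave 45 minutes for fitting.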